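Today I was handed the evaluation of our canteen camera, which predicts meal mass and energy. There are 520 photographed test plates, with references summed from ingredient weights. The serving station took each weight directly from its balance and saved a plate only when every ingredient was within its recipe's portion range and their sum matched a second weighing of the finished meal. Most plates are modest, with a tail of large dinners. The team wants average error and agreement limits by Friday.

My first thought is whether these scores could end up measuring recording mistakes. That happens when references are built from unchecked ingredient entries. A misplaced decimal point turns a side dish into several kilograms, the model predicts a normal portion, and the resulting residual inflates the average error and stretches the agreement limits. With records like that, I would check portions and totals, repair what independent evidence allowed, and report scores for both original and corrected labels.

Here, though, the station applied those checks to every plate before saving it. Nobody typed a weight, each ingredient had to be a plausible portion, and the sum had to match a separate weighing. The ingredient check matters because a reasonable total alone could conceal a bad component. A grossly inflated weight had no route into this file, so I can use the references as they stand and run one ordinary evaluation.

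I will do the following for mass and then for energy.

1. I will match predictions to references by plate identifier and calculate d as prediction minus reference.
2. I will calculate mean absolute error as mean(|d|), and express it as a percentage using 100 × MAE / mean(reference).
3. I will give mean(d) as the bias and mean(d) ± 1.96 × SD(d) as the Bland–Altman limits.
4. I will plot d against the average of prediction and reference, looking for isolated points and for scatter that grows with meal size.
5. I will report one table covering all 520 plates, with a sentence explaining how the station verified the weights.

The large dinners stay in, since skew is normal for meals and these portions were confirmed at serving. Any plate the camera badly misjudges stays in too. Such a miss is part of the performance the team has asked me to describe.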